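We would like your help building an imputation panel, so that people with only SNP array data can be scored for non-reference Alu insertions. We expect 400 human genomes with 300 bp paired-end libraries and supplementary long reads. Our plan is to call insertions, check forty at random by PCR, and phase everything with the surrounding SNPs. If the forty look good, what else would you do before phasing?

Clean the site list first, or false insertions will become panel alleles. Candidates near 7SL RNA annotations are often false, although the evidence is limited to unmatched PCR of gene-interrupting calls. Forty random assays can easily miss them, and Alu masks omit 7SL. Inspected alignments also show pairs mimicking insertions beside reference Alus. Mask 300 bp, your fragment length, on each side of reference Alus for read pairs, and leave that pad off long split reads. Then remove all candidates within 200 bp of RepeatMasker's 7SL annotations, classed as srpRNA, and phase the remainder.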